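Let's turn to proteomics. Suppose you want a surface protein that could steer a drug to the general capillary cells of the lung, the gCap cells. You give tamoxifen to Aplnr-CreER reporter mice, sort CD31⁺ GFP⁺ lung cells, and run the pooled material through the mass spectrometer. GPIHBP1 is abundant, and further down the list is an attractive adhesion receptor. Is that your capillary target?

You can't tell yet, because it might come from veins. Around one labeled cell in twenty-five lies in a vein or artery, and labeled venules express Gpihbp1 as well. Microscopy may overlook tiny vessels, and the purity of your tube is unmeasured, so call this proteome gCap-enriched. Since your target depends on the distinction, pilot a CD157⁻ Kit-high gate. Trust it only if transcripts you didn't select on, such as venous Slc6a2 and arterial Gja5, drop relative to the original sort. Then ask whether your receptor stays with the retained cells.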